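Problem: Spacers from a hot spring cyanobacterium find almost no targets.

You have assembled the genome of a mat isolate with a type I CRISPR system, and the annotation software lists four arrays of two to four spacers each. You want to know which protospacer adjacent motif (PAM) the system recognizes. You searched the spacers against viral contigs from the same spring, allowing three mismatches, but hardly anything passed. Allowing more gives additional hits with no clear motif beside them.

Spacers are captured from different pieces of foreign DNA, so their ends should differ from one another. If they all share a terminal block, it is probably part of the repeat. Software can call repeats too short in small arrays, probably because degenerate outer copies distort the consensus.

Each stray base adds about 0.75 mismatches to a real target, so six will usually defeat your filter. At the 5′ end, they also place the PAM inside the supposed protospacer, where a wider flank cannot reach it. Repair the spacers first.

1. Retrieve the arrays with their surrounding DNA and group them by repeat family. Orient them from transcription data or a characterized related repeat, since predicted directions can be backwards.
2. Line up the distinct spacers by their 5′ ends, then by their 3′ ends. In each column, divide the count of the commonest base by the number of spacers. Look for several consecutive terminal values near one, and call the length of that run k. A single conserved base does not justify trimming.
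3. Transfer those k bases to the adjoining repeat, extending the outermost repeat equally even if it diverges. Confirm that internal repeats match one another and any characterized relative. If the ends already vary and the repeats are full length, change nothing.
4. Align the gaps between neighboring arrays to find overlooked degenerate repeats and their spacers.
5. Search phage and plasmid sequences again, excluding CRISPR arrays. Extend hits to full spacer length before filtering. Take ten bases from each side on the spacer-matching strand, remove duplicates, and plot both flanks.

A credible type I motif directly adjoins the protospacer's 5′ end and has support from several independent spacers. Mismatches piled at one end suggest a remaining boundary error, while a 3′ motif suggests reversed orientation. How often boundaries are miscalled is unknown, so let step 2 decide for your genome. Confirm the PAM by an interference assay.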